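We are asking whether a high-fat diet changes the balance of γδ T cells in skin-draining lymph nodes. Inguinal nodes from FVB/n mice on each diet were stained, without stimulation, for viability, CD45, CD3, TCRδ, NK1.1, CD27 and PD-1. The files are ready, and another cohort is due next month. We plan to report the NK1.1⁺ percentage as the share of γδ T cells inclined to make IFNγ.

Count CD27⁺ cells as your IFNγ-biased population, whatever their NK1.1 staining. The reason follows from what makes up an NK1.1 percentage.

Let p be the CD27⁺ fraction of γδ T cells. Let a and b be the NK1.1⁺ fractions among CD27⁺ and CD27⁻ cells, respectively. Then:

NK1.1⁺ fraction = pa + (1 − p)b = b + p(a − b).

This quantity rises with p only when a exceeds b, as it does in C57BL/6J mice. In FVB/n nodes, NK1.1 favors the CD27⁻, IL-17-biased cells, so the slope is negative. A diet that expanded IL-17-biased cells could therefore appear to promote IFNγ.

Measure p directly. For each mouse, select live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes and divide the CD27⁺ count by the total, placing the boundary with a fluorescence-minus-one control.

Evidence for the strain reversal is limited, so plot NK1.1 against CD27 under both diets. Because CD27 indicates only a bias, check the next cohort by staining for IFNγ and IL-17A after three hours with PMA, ionomycin and brefeldin A.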